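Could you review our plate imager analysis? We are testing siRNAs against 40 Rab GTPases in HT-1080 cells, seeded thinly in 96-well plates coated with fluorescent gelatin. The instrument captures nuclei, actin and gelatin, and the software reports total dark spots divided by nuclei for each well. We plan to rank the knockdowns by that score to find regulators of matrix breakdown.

Split that score before ranking. Rab knockdowns may alter vesicle-borne protease release, changing degradation away from cells much more than beneath them, and pooling dilutes such hits. Using the actin mask, report the percentage of cells degrading, underlying spots per degrading cell, and outside spots per cell-free area. Compare wells of similar cell density, and include gelatin wells without cells as blanks. For hits in the outside measure, track live cells on identical gelatin, because faster cells can leave more footprints. Then test conditioned medium before attributing anything to secretion.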